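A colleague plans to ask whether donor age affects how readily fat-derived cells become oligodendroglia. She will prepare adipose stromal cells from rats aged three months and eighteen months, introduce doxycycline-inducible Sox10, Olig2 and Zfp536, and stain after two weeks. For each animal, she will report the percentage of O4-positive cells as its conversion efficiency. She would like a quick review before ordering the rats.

Adult rat adipose stromal cells become O4-positive and proliferate with Sox10 alone, while remaining flat and unbranched. Her percentages could therefore reflect each donor's response to Sox10 without measuring conversion.

She should instead count small, branched cells that stain for myelin-associated glycoprotein, with equal seeding and with vector-only and Sox10-only wells for every rat. Two weeks is also too soon, since branched cells are still sparse at three to four weeks. I recommend keeping doxycycline on for six weeks and comparing the age groups by how far each animal's count exceeds its own controls.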